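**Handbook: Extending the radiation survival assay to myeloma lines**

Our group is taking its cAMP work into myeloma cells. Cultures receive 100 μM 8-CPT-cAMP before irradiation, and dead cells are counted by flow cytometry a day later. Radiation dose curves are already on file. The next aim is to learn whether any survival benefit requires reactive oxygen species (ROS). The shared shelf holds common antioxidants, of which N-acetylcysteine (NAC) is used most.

1. Start with 100 μM ascorbate, an hour before the agonist. NAC plus 8-CPT-cAMP kills B-cell precursor leukemia cells, apparently regardless of scavenging, and so mimics ROS dependence. Myeloma needs its own check.
2. Compare vehicle, agonist, scavenger and both in unirradiated cells at 24 hours, because compounds tolerated separately can be lethal together.
3. Change scavengers if the pair kills clearly more than either alone. Subtracting that death cannot make the result interpretable.
4. Assess protection only with a harmless pairing that demonstrably lowers ROS, since otherwise neither outcome is informative.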